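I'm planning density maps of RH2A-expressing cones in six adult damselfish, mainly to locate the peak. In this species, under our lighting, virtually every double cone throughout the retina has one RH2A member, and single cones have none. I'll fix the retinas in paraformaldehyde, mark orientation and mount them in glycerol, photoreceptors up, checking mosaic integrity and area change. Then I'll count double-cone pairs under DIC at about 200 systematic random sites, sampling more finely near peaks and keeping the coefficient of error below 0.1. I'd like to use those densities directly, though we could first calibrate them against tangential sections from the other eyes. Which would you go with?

A peak in double-cone density could misrepresent RH2A if the share of pairs expressing it varied across the retina, or if single cones contributed. Your knowledge of this species under your lighting excludes both. With one RH2A member in virtually every pair, counting pairs gives the number you want, and sections would add little about cell identity.

A convincing peak could also come from local shrinkage or compression of the mount. However, paraformaldehyde fixation and glycerol mounting avoid the solvent dehydration and embedding that cause the worst shrinkage, and you are already checking area change and mosaic integrity. Uniform shrinkage would scale all densities without moving the peak, while local distortion large enough to create one should show in the mosaic. A chance cluster of high counts is unlikely to survive finer sampling, much less recur at the same position in six oriented retinas.

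If the map instead came out flat, the concern would be that you had stepped over a narrow peak or undercounted where cones are most crowded. About 200 systematic sites give good coverage of regional gradients, and denser sampling where counts rise will refine the maximum. The coefficient of error says nothing about counting bias, but double cones are large, regularly arranged and generally easy to distinguish under DIC with the photoreceptors facing up. A field too disordered or crowded to resolve would be apparent as you counted it. Tangential sections would introduce their own shrinkage, oblique cutting and uncertain registration, along with differences between eyes. Any disagreement would therefore be hard to attribute to the wholemounts, and an overall correction factor could not change the peak's location anyway.

I would use the wholemount densities directly, counting one RH2A cone per pair as you planned, and skip the section calibration.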